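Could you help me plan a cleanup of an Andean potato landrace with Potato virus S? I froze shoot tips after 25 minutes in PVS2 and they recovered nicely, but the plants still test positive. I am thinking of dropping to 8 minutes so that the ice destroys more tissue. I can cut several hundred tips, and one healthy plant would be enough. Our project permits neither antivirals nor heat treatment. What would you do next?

Poor regrowth can come from too little PVS2 or too much, but clearance of virus S is associated only with the extreme long end. At 8 minutes you should expect fewer plants that are still infected, and the same goes for an hour or so. Aim for an exposure so long that only about 3–5% of frozen tips regrow. Osmotic and chemical stress may join with freezing to kill the last infected cells, although that explanation is unproven.

1. Cut 1 mm apical tips. Preculture them in 0.3 M sucrose for 24 hours and then in 0.7 M for 16 hours.
2. Run a pilot with 120, 135 and 150 minutes of PVS2 at 22°C. Keep strict time, as regrowth can collapse within a quarter of an hour.
3. Freeze the tips on foil in liquid nitrogen for one hour. Prolonged soaking will not do the job without this step.
4. Thaw in 1.2 M sucrose prewarmed to 40°C, and leave for 20 minutes at room temperature. Hold overnight on 0.6 M sucrose, then move to recovery medium, with the first week in darkness.
5. Choose the time that leaves a few percent forming organized shoots. This is the decision that matters most. Do not score mere survival, which can be around ten times higher.
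6. Calculate the main batch as ln(0.05)/ln(1−y), where y is the regrowth fraction multiplied by the clean fraction. This gives a 95% chance of at least one clean plant. Assuming 4% regrow and 40% of those are clean, you need about 190 tips. Cut extra, because that yield is a rough guess.
7. Assay each regenerant by RT-qPCR after three months. Grow the negatives in the greenhouse for another three and assay again.

Support for this approach is slim, so treat both the timing and the regrowth target as starting points to verify in your landrace.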